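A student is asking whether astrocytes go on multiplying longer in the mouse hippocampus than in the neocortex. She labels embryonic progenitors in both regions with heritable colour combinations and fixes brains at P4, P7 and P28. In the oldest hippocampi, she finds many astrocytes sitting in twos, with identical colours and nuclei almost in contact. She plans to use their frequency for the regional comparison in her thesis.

The pairs were seen weeks after labelling, and nothing in the images records when they formed.

**Question 1. Why does this matter for her comparison?**

A pair lasts until its members move apart, so abundant pairs can reflect either frequent division or slow separation. In neocortex, separation slows as division declines, and about one labelled astrocyte in five remains in a doublet at three weeks, when hardly any are dividing. A hippocampal excess might therefore mean only that sisters move less there. Her comparison must rest on the fraction of labelled astrocytes positive for EdU or Ki67.

**Question 2. How should she find out what the pairs represent?**

She should identify sisters using combinations present at less than 2% and a starting distance limit of 600 µm, recalibrated in each region from the rarest labels. Sisters within one mean nuclear diameter in three dimensions, roughly 6 µm, count as doublets. She then calculates 100 × cells in doublets / labelled astrocytes scored by animal and region, including an age when division has ceased.

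To assess separation, she should inject EdU either 24 or 48 hours before collection at both P4 and P7. Comparing distances between positive sisters across delays reveals movement, and comparing them across ages reveals slowing. Ki67 staining then shows whether doublets are cycling, although a negative result cannot date them. Lastly, she should compare the layer positions of doublets and EdU-positive pairs, which ought to coincide if doublets are new. In neocortex, expect doublets at every depth and EdU-positive pairs chiefly in upper layers.

**Question 3. What may she conclude if P28 doublets are common but both markers are scarce?**

She may conclude that sisters lie close together despite little current division. Stalling would be a plausible inference, which fixed tissue cannot demonstrate directly. The cortical percentage has slender support and may not transfer to hippocampus or older mice, so she should report her own value with its distance threshold.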